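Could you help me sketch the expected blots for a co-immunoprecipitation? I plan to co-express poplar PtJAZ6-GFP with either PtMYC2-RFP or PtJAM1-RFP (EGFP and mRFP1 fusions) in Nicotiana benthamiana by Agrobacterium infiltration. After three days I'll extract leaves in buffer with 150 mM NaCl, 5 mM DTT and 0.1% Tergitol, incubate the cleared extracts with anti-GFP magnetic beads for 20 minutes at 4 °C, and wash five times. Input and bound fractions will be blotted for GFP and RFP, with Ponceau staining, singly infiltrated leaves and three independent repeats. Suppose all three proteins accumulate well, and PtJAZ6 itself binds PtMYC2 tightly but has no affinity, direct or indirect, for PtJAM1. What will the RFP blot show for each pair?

You would expect PtMYC2-RFP in both the input and bound fractions, and PtJAM1-RFP in the input only. Each band should run roughly 26 kDa above the size of the untagged poplar protein.

PtJAM1 could appear in the bound lane if the tags held the fusions together or stuck to the partner protein. However, EGFP's weak tendency to dimerise is with itself, and mRFP1 is an engineered monomer from a distantly related coral protein, with no appreciable affinity for GFP. Nor is there a particular reason for either tag to bind these partners. Weak, incidental contacts are unlikely to survive five washes after a short capture in salt and detergent, and your RFP-only leaves will reveal any sticking to the beads.

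The expected pattern therefore holds. Draw both RFP inputs as strong bands, a clear bound band for PtMYC2 with PtJAZ6, and a blank or nearly blank bound lane for PtJAM1. The RFP-only bound lanes should also be blank, while the GFP blot should show PtJAZ6 captured from both pairs.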